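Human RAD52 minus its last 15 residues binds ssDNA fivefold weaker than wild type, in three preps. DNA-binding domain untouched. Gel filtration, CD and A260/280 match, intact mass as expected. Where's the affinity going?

Quite possibly into ring closure. C-terminal deletions can shift RAD52 from open to weaker-binding closed rings, enough to give fivefold, and your checks would miss it. Labs differ on whether both forms occur, so run both proteins on Resource S (pH 7.0, 0.2 to 0.6 M NaCl, open elutes first). Identify peaks by electron microscopy and compare matching forms, ideally open with open.

If the gap persists, suspect lost electrostatic contacts. Those residues include the basic nuclear localization signal, and a ring carries many copies, so weak contacts could add up.

1. Titrate both proteins at about 50, 150 and 300 mM KCl, keeping DNA well below the apparent Kd. A gap that shrinks with salt supports this. Confirm by neutralizing the tail's basic residues in full-length protein.
2. The tail may instead help rings associate on DNA. Compare a 30-mer with a 90-mer, since a gap mainly on longer DNA favours cooperativity.
3. Less likely, the truncation consistently has a lower active fraction. A stoichiometric titration with DNA well above Kd will reveal that.

If all three are inconclusive, test whether the isolated C-terminal region binds DNA, with and without those residues.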